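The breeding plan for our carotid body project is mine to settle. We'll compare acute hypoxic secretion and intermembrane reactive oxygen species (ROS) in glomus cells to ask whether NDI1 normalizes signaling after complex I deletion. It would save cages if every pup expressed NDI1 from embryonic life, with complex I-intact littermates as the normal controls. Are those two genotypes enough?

Those controls would share the abnormality. NDI1 makes matrix ROS climb during hypoxia instead of dropping, with or without complex I, while the intermembrane response looks ordinary. If the ROS come from NDI1 itself, its matrix-facing position would fit. I need matrix-targeted roGFP recordings across hypoxia and recovery, comparing the direction of the 400/484 nm ratio against NDI1-free wild type and ending with 0.1 mM hydrogen peroxide to test the probe. I'll breed four genotypes without GFP reporters: wild type, knockout, and each with NDI1.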